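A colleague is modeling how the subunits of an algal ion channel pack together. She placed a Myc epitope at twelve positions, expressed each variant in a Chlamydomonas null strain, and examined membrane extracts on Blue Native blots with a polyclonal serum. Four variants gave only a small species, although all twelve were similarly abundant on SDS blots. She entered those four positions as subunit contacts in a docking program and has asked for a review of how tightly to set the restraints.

The restraints should wait until the four assignments are secure. Each assumes that an absent band means an absent complex. However, an insertion can remove an epitope on which the serum depends, leaving others that are exposed only in unassembled subunits. Such a position might lie on the open surface, and docking would force it into an interface. Similar SDS signals offer no protection against this error.

I recommend the following work, of which the second and third items matter most.

1. Establish membrane delivery through fractionation and protease accessibility, including a protected control protein. Confirm that each variant is solubilized.
2. Prepare two native blots per extract and develop them with the serum and anti-Myc, respectively. Run untagged wild type, the null and a functional variant tagged at another position alongside. Find each antibody's native working concentration and inspect short and long exposures.
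3. Assess activity separately, since anti-Myc may be equally blind to the complex. Test complementation near native expression. Search for wild-type conductance among at least 100 bilayer insertion events from three or more membranes, with null material as the control for crude fractions. Conductance informs assembly only where it varies with oligomer size.
4. Pursue disagreements by denaturing in a second dimension before probing, or by mass spectrometry of gel slices. These are plausible checks whose value here is not established.

Then revise the docking input. Remove any restraint for which either antibody reveals a specific full-size complex, even though a partial defect may remain. Leave out active variants lacking that band, since their complexes could be masked, sparse or detergent-sensitive, or their smaller forms active. Retain positions where both antibodies detect only smaller species and function agrees, and keep those restraints loose, because insertions can act at a distance. Do not weight them by band intensity, which is an unreliable measure of the assembled fraction.

There is little evidence on how often these blots mislead, so each of the four positions needs its own check.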